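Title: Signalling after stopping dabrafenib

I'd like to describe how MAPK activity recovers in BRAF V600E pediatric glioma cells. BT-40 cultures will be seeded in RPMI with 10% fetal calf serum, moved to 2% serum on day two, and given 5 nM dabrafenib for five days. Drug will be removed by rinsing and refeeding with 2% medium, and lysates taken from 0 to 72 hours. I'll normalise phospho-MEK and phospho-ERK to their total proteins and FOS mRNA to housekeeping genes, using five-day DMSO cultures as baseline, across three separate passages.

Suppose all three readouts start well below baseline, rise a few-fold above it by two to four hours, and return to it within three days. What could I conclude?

Let's sketch what five days of dabrafenib should do. With ERK suppressed, its negative regulators, including DUSP phosphatases and Sprouty proteins, decline, and ERK's inhibitory phosphorylation of SOS and RAF eases. When we remove the drug, RAF signals into a pathway with weakened brakes until that feedback rebuilds. A low start, an overshoot and a return fit well.

We should ask whether rinsing and refeeding could produce the peak by themselves, since fresh serum can stimulate ERK and FOS. To explain our result, that stimulus would have to hold all three readouts a few-fold above baseline at two to four hours. But we are only renewing 2% serum, and such responses usually peak within roughly an hour and then fade. Also, untreated V600E cells drive MEK largely independently of receptors, with upstream signalling damped by feedback. Feeding could add something, particularly to FOS, but is unlikely to explain the phospho-MEK overshoot. Rinsing and refeeding DMSO dishes alongside would measure its contribution.

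We might also wonder whether the DMSO cultures become crowded enough to lower our baseline. That would need to suppress a constitutively driven pathway several-fold. Normalising to total protein handles cell number, and the treated cultures settle back to the same level, so a large distortion seems unlikely.

We can therefore conclude that dabrafenib suppresses MAPK signalling reversibly in BT-40 cells, and that washout is followed by a transient overshoot at two to four hours, resolving within three days. It extends from MEK through ERK to transcriptional output, so it originates at least partly at or above MEK. Delayed restoration of negative feedback is the likeliest explanation, although these readouts alone don't establish that mechanism or show that growth rebounds too.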